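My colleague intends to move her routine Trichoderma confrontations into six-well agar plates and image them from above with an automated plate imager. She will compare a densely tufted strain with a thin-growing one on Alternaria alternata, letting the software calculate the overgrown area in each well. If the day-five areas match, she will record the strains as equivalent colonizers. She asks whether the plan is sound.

Add whole-colony qPCR before recording them as equivalent. However precise the imager is, an overhead view measures neither thickness nor buried growth. Thicker growth can hide heavier colonization in T. guizhouense plate cultures. That evidence is thin, so she should check whether it happens in her wells.

After imaging, she should harvest the entire Alternaria colony, with its overlying Trichoderma, from three or four wells per strain. She should extract DNA and count Trichoderma copies by absolute qPCR with validated specific primers. If the measures agree, imaging will do for this comparison. Otherwise, she should report both.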